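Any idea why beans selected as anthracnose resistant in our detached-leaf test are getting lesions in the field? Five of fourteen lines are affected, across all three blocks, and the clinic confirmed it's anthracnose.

My best bet is that the field has a race of Colletotrichum lindemuthianum that your test didn't include. Bean anthracnose resistance is largely race specific, and the same five lines failing in every block fits their sharing a gene that the local population overcomes. Check their pedigrees for a common resistance donor.

The next possibility is that the leaf test passed them wrongly. Results depend on leaf age, inoculum strength and scoring date, and leaves don't always predict pod or stem reactions. Look back at whether the susceptible check was severely diseased in those runs. Mixed or segregating seed is the third candidate, particularly if badly affected plants stand beside clean ones within a line. A few small lesions on plants far healthier than a susceptible variety may still mean useful partial resistance.

One experiment should separate these. Collect lesions now, make single-spore isolates, and inoculate 10 to 15 seedlings per line with the field and original isolates separately. Include all fourteen lines, a susceptible check and, if available, the twelve standard differentials to identify the race. Spray seedlings at seven to ten days with about 1.2 million spores/mL, hold at 20 to 22°C in near-saturated humidity for 48 to 72 hours, and score on the 1 to 9 scale after seven to ten days.

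If only the field isolates attack the five, it's a race difference, so add those isolates to your screen and cross in complementary resistance. If the original does too, switch to whole-seedling screening. If plants within a line differ sharply, reselect single plants and test their progeny. If all five resist both while the check succumbs, inoculate pods and try more field isolates.

Meanwhile, tag clean plants, stay out of wet plots and don't replant seed from affected ones, because it carries the fungus. Score pods on the other nine before advancing them, as they're now your best candidates.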